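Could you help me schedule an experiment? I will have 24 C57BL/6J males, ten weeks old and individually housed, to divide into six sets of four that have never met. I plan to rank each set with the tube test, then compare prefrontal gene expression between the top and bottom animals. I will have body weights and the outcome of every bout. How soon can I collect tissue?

Let each set's results decide the date. Males like yours have unstable ranks over a week of tube testing alone, and since random wins also produce a top and a bottom mouse, you could end up comparing arbitrary animals. Ranks are steadier after resident-intruder encounters, so I would start with those. The evidence is limited and results vary between labs, so verify the outcome in your colony.

1. Build each set from different litters, within two weeks of age and about two grams. Keep the males singly housed for about five days beforehand and throughout.
2. Let every pair meet twice, once in each male's home cage, for 30 minutes to 1 hour under dim red light. That makes twelve encounters per set over about six days. Keep weighing the mice, because they lose weight during the protocol.
3. Hold tube tournaments daily for at least seven days. Each consists of two round robins, with the animals' order reversed in the second.
4. Follow ranks with Elo ratings, which move points from loser to winner, more so after an upset. Don't substitute attack scores from the cages, since attack probability does not track rank.
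5. Score how well ranks carry over between round robins and how consistently each pair has the same winner. Compare both scores, across all six sets, with simulations of your schedule in which coin flips decide the bouts. This tells you whether the protocol beats chance.
6. Judge each set separately. A workable standard is an unchanged order for at least four round robins.

You would need some tube-only sets over the same period if you also wanted to know whether the encounters made the difference.

Collect tissue from sets that pass. For any that fail, assign no ranks, try the encounters again, and retest before booking dissections.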